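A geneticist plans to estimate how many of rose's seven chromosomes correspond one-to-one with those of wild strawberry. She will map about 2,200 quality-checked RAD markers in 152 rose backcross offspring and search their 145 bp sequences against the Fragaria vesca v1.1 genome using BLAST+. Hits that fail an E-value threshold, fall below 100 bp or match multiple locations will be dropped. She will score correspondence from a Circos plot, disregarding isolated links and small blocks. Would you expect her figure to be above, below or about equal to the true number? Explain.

My first question is whether she will run out of markers. Rose and strawberry are close relatives, but many RAD tags lie in noncoding DNA too diverged to give a unique 100 bp alignment. If roughly 10–30% survive, she keeps 220–660 links, or about 30–90 per chromosome. An exchange involving a third of a chromosome would then carry around 10–30 links, well above the odd stray hit. Survival would have to fall to a few percent before she routinely missed such events and overcounted one-to-one pairs.

I also wonder about discarding small blocks. That could conceal a small translocation, but such a segment would not normally overturn a chromosome-level correspondence. Inversions would not either, since they leave the partner unchanged.

In the other direction, paralogues or misplaced scaffolds in the v1.1 assembly could make an intact pair look split. They would need to form a large, coherent block, whereas I would expect mostly scattered links and short segments, which her rules remove.

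I therefore expect her figure to be about equal to the true number. The filters discard most of the markers, but should leave enough to identify each chromosome's partner and reveal major fusions or translocations.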